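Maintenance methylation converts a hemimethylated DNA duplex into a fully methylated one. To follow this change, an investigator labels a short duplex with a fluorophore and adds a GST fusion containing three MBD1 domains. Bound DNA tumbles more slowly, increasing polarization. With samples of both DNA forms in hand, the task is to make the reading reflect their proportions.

Begin with 1.5 µM fusion protein and 400 mM NaCl in the final detection mixture. A conventional 150 mM buffer yields strong binding but virtually no discrimination, probably because multiple domains reinforce nonspecific electrostatic contacts. Higher salt exposes the methylation preference at a cost in affinity, which explains the high protein concentration. Competitor DNA has not been evaluated for this purpose. Because findings are inconsistent between laboratories, confirm the choice by comparing both duplexes across 150 to at least 400 mM NaCl, extending each protein titration to several micromolar.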